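A fluid retention score is meant to tell you how well a drink rehydrates an athlete. You subtract urine from intake. But concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel, and the score counts that water as a gain. The stronger drink receives the bigger unearned bonus.

Now consider chemists counting the metal ions bound to each peptide in an aggregate. X-ray scattering sees all the metal, and the count can be far too high, probably because aggregates harbour salt beyond that in the reference solution. In both examples, the sample seems to bring along extra background that its comparator lacks.

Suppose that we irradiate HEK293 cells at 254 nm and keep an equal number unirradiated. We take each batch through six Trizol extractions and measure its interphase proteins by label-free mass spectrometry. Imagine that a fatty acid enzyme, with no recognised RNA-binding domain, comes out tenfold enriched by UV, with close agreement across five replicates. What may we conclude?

Notice that we have measured everything recovered and want to speak about one portion. That overstates the portion whenever the remainder also rises with treatment. Our bowel water, our harboured salt, is uncrosslinked enzyme, and it does rise: interphases containing crosslinked complexes retain more free protein. Even after six extractions, most of their protein can be free. The separate control understates that background, and five replicates repeat the understatement five times.

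We may report a "UV-enriched candidate", because strong, reproducible enrichment obtained this way does not show binding. To earn the larger claim, use SILAC isotope labels and mix equal amounts of irradiated and unirradiated cells before extraction. Only then does the difference between the two intensities, divided by their sum, give the bound share of recovered enzyme. Finally, immunoblot equal aliquots with and without RNase, before any protease step. Call the enzyme a binder only if freeing it from RNA intensifies the band at its normal mass.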